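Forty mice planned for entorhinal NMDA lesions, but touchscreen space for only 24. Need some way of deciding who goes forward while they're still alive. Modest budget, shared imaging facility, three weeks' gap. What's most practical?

Use one T2 MRI scan per mouse, at a fixed interval about one to three days after surgery, when oedema makes the lesion bright. By two weeks that signal has largely faded. Horizontal slices of 0.4 to 0.5 mm suit entorhinal cortex. Allow 15 to 20 minutes per mouse, or roughly 10 to 14 scanner hours, booked around your surgery days. At 7 T, scanning an hour after infusion may work and save a second anaesthetic. That varies between labs and may not hold in mice, so scan your first few at both times.

Score blind for bilateral coverage and hippocampal spread using preset rules, and remember that shams need some of those 24 places. Oedema can overstate cell loss severalfold, so check your first few scans against NeuN histology and verify everyone at the end.

Confirm first that the facility lets mice return. If it doesn't, select on surgical records and recovery, accepting some later exclusions. Avoid behavioural screening, which would bias your result.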